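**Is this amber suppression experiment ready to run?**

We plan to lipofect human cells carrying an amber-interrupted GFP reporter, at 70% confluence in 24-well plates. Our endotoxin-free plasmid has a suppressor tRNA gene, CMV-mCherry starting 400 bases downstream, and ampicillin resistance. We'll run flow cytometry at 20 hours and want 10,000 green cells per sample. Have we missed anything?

**Best answer**

You have two transcription units close together on one molecule, with one meant to vouch for the other. Neighbouring genes aren't necessarily independent, even when different polymerases read them, so one can perform well while its partner falters.

Here mCherry reports on Pol II, but your green cells depend on Pol III making the tRNA. For this pairing, a strong Pol II cassette can cut the fraction showing readthrough severalfold, to under 2% at 20 hours, in tandem or convergent orientation. The plasmid may end up in the wrong part of the nucleus, though that's unproven. The red fraction and the brightness of the remaining green cells can both look normal, so a glance down the microscope could reassure you about a well that falls far short of your target.

Put the tRNA on its own plasmid, check that backbone for other Pol II cassettes, and co-transfect mCherry. To verify that this preserves readthrough, pilot the mixture against the tRNA-only and combined plasmids at equal copy numbers, topped up with promoterless filler. Include mCherry alone for background. Score green cells as a percentage of all live cells at 12 and 20 hours, and choose your plate size from the endpoint figure.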